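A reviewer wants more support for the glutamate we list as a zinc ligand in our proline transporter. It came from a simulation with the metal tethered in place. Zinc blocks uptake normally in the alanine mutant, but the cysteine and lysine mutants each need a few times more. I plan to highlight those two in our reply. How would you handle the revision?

Withdraw the assignment for now, and state that inhibition doesn't require this side chain. Your two shifts can't rescue it, since an added thiol may bind zinc afresh and an added positive charge can act remotely. The tethered simulation merely assumed the contact.

Rerun it untethered, remembering that even stability isn't proof. Mutate rival candidates, titrate them beside wild type, and seek a structure containing zinc. A true ligand is occasionally dispensable, and the record across labs is mixed, so use those tests to check your own site before naming any residue.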